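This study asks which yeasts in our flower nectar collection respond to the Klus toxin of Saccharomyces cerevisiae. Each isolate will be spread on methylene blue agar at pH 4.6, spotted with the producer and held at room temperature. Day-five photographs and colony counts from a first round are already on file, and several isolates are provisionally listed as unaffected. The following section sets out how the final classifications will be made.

Classify no isolate as unresponsive until it has been incubated longer, examined microscopically and compared against a cured producer. Clearing, staining and colony counts can all be negative in a lawn that later forms a white halo of elongated cells.

The cured control must lack both satellite RNA and killing activity. Because evidence on timing is sparse, a known halo-forming pair will set the endpoint. White or raised rings will be logged at every reading.

We will sample lawn beside the producer, beside the control and far from both, whether or not rings appear. Chamber counts with a preset shape criterion will give elongated-to-normal ratios. We will plate 100 µL at 1,000 cells/mL, count after three days, and express viability as near-spot colonies divided by distant-lawn colonies. Comparisons will use about ten independent replicates, with Welch's t-test for unequal variances.

Inhibition, death and morphology will be reported separately. Halos also present around the control will not be attributed to toxin. "No response detected" will require all three outcomes to be absent, with working controls.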